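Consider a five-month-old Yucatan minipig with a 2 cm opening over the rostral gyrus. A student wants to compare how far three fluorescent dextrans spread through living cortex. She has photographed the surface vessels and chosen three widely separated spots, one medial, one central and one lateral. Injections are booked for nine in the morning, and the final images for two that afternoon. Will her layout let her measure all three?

Only five hours separate injection from imaging. When a young pig grows for a month or more between surgeries, skull remodeling can bury the lateral cortex under bone, and you would group your injections toward the midline. Bone cannot remodel like that in an afternoon, so the opening will still frame her three spots. She should go ahead and use its full width, which helps keep the dyes from overlapping. She needs only the usual care to avoid vessels and leave room for the objective.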